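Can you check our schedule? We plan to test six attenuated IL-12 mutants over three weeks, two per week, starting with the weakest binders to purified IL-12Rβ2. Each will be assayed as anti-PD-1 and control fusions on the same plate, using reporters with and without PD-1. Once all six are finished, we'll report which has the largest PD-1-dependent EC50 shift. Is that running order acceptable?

Weekly drift is the obvious concern, but each shift is measured against a control on its own plate. What catches my eye is the ranking on a lone receptor chain, because proteins deprived of their usual company can seem poorer binders than they are. Trimers of the scaffold gephyrin, for example, form a stable complex with shortened collybistin when given brain lipids, but not in plain buffer.

Your first mutants may indeed still bind cells, probably through IL-12Rβ1, and show no rescue. To mislead you, though, the ranking would have to exclude candidates or substitute for measuring rescue. Yours only decides who goes first, and all six get the direct test. Keep the schedule, and compare the EC50 ratios after week three.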